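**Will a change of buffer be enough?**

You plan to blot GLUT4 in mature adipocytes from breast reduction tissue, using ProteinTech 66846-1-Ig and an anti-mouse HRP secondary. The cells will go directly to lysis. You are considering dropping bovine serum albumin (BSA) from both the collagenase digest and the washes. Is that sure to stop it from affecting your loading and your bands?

**Answer:** Yes. Leaving BSA out of the whole isolation removes both the loading bias and the false band that it causes.

**Without the change:** Albumin can follow the cells through three extra PBS washes. Protein assays and total protein stains include it in their totals, so a convincing lane can be underloaded and its normalized signal too low. With your antibody pair, carryover can also give a band around 60 kDa, beside GLUT4 at about 54 kDa. One of the antibodies probably binds albumin nonspecifically, but the fix does not depend on that explanation.

**What to do:** Read the ingredients of every solution that touches the tissue, including premade stocks. Changing only the wash buffer leaves the digest as a source of albumin. Digest in BSA-free Krebs-Ringer-phosphate with collagenase, then wash three times in BSA-free DPBS, keeping glucose and gentamicin in both.

Cell recovery is less certain, since yield looks unaffected but has had little testing. Check the amount and intactness of the cells in your first batch, and make the change permanent if both are acceptable.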